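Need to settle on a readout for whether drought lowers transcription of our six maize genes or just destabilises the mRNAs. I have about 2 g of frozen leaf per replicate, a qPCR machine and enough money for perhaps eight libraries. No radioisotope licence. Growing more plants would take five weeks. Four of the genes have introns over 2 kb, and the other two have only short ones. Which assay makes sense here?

I'd measure pre-mRNA alongside mature mRNA by RT-qPCR on total RNA. It covers all six genes with about 100 mg of leaf per replicate and needs no libraries.

Treat the RNA thoroughly with DNase and reverse transcribe 1 µg with random hexamers, including no-RT controls. Use two intronic pairs for each long-intron gene, and pairs crossing exon-intron boundaries for the other two. Add a spliced-junction pair per gene and normalise to two or three references that are stable under drought. Check primers against the genome, as maize introns are rich in transposons.

If pre-mRNA and mRNA fall similarly, reduced transcription is the likely explanation. Steady pre-mRNA with falling mRNA points to destabilisation, and a much larger fall in mRNA suggests both. Drought can cause intron retention and mask a transcriptional drop, so test different introns where possible.

Keep the remaining tissue frozen for ambiguous genes. Nuclear run-on with BrUTP or biotin-UTP and qPCR measures transcription more directly without isotopes, but could use most of your material, so practise on spare leaf. Sequencing four control and four drought rRNA-depleted libraries is worthwhile only if you want a genome-wide answer. Sow more plants now if you will need direct half-lives, because those require living tissue.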